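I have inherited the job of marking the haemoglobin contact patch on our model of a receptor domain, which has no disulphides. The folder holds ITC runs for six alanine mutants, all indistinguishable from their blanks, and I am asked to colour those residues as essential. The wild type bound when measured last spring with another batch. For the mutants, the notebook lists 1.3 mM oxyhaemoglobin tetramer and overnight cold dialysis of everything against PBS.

Before colouring anything, I need to know whether that haemoglobin could bind at all. It spent a night at millimolar concentration without reductant, which can abolish binding even at 4 °C, probably through oxidation of surface residues. One spoiled stock could explain every mutant, and my patch would be fiction.

Reducing the leftovers may not repair them, so I need fresh proteins. I will dialyse them against PBS with fresh 1 mM β-mercaptoethanol, then inject 2 μL portions of 1.3 mM tetramer into 150 μM receptor at 25 °C. From each run I will subtract a full haemoglobin-into-dialysate titration to remove the heat of tetramer dissociation.

The wild type goes first, against both old and protected haemoglobin. This handling effect is not widely established, but binding to only the protected stock would demonstrate it here.

If the wild type works and a mutant stays silent, I will try another temperature and then a pull-down, since weakened binding can vanish beneath the dilution heat. The figure waits until I have those answers.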